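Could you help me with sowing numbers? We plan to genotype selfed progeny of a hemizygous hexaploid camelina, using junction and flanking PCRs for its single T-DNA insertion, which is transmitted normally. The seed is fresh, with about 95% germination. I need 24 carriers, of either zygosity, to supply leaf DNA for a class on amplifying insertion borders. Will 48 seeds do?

Poor emergence is the usual threat to such a schedule, but at 95% you can expect about 45 seedlings.

I did pause over identifying an allele by band size in a genome with related copies, since different products of equal length pass for one. When both target alleles are interrupted, flanking primers can amplify a homeolog, the corresponding locus in another subgenome, and a homozygote then looks hemizygous.

That may well happen in your trays, but it would only move a plant between two groups that you accept equally. Carrier status comes from the junction reaction, and a false flanking band can't change it.

Three quarters of 45 gives about 34 carriers, comfortably above your requirement. Sow the 48 seeds, run the PCRs as usual, and take leaves from any 24 plants with a junction band.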